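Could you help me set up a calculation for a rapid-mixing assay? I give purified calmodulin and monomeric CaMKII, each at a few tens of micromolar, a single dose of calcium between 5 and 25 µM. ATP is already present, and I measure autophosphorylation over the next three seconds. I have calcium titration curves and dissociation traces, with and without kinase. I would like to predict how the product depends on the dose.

Simulate the loading of each calmodulin lobe with rate equations, and do not read fully loaded calmodulin (CaM4) off an equilibrium curve. At your doses and times, that shortcut can predict a hundred times too much product or more. The N-lobe releases calcium quickly, the C-lobe fills slowly, and there are too few ions to go around, so complete loading is probably rare. The shortcut also omits kinase binding to partly loaded calmodulin, but that offsets only a factor of three or four.

1. Treat each dose as a fixed supply, so that free calcium falls as ions bind.

2. Write mass-action equations for all nine combinations of zero to two ions per lobe, and for their nine kinase complexes.

3. For each loading step, require Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) = Kd(kinase, before loading)/Kd(kinase, after loading). Fit your dissociation traces to divide that ratio between on and off rates.

4. Allow calmodulin-bound subunits to pair. Set phosphorylation near 1 per second for CaM4 and 10 to 20 times lower for a single loaded lobe, then integrate for each dose.

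5. Sample the uncertain parameters and rank their partial rank correlations with product at your sampling times. Watch pairing affinity everywhere, and kinase affinity for calcium-free calmodulin at low doses.

6. Plot free calcium and all loading states. If the CaM4 species sum to more than a quarter of the dose, there is a mistake.

If computing time is short, keep the kinetics and load each lobe's two ions together. Expect this four-state version to run roughly 10 to 60% high.

All these factors compare well-mixed monomer models and have not been confirmed at the bench. Test your predictions against a dose you left out of any fitting.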